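An interaction that draws on surrounding molecules looks feeble once they are removed. Thus antibodies prompt white cells to ingest live malaria parasites at doses too low to work on beads carrying the same coat protein. The parasite's tightly repeated surface is one possible explanation, and different handling is another.

Sometimes the whole signal goes. A membrane protein may retrieve its partner from an adjoining cell only if its own cell expresses that partner as well. Separating the two neatly between cells removes an essential ingredient.

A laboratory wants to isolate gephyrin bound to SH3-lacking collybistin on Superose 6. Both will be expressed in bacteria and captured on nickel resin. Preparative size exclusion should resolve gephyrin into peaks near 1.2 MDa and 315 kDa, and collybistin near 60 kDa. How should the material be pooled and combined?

Pooling decides how much of a protein's company is kept, and hence how much support its binding gets. The neat 315 kDa trimer resembles the bead, while the larger species retains extra copies, like the doubly expressing cell. Choosing trimers in plain buffer yields no detectable complex, probably because their E-domain dimerization is suppressed.

Despite the SH3 deletion, assembly that withstands the column depends on higher oligomers or brain lipids. Either works, and both work best. Keep the 1.2 MDa peak, although it looks like aggregate. Dissolve Folch fraction I in 1% dodecyl maltoside, and mix lipid and proteins at about 17 µM each for 30 minutes on ice. Centrifuge, run with 0.01% detergent, and collect the void, apparently above 5 MDa, checking it against each protein alone with micelles.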